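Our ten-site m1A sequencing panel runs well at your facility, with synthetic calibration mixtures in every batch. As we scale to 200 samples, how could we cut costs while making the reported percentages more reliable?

I'd move to one multiplexed, early-barcoded library workflow with unique molecular identifiers (UMIs), and check the calibration mixtures against native RNA. With ten sites, preparation usually costs more than sequencing, and precision depends on how many independent molecules you count.

1. Anchor each site once. Reverse transcriptase sometimes reads m1A as ordinary A, at a site-specific rate, so even sequence-matched oligos may give the wrong slope. Sequence a biological reference and measure isolated single-site fragments from the same preparation by LC-MS with an isotope-labelled standard (roughly 10% error). Background-corrected signal divided by occupancy gives that site's detection probability under that protocol. Divide sample signals by it.

2. Pool early. Add sample barcodes and UMIs of 10 to 12 bases during reverse transcription, remove leftover primers, and pool 12 to 24 samples of similar input. Give each pool unique dual indexes, and amplify very abundant targets separately.

3. Set depth by the precision needed. At 20% mismatch, 1,000 independent molecules give a 95% sampling interval of about ±2.5 percentage points, and 5,000 give ±1.1. Downsample existing data to see where extra reads stop helping.

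4. Concentrate the calibration. Run a full curve, such as 0, 10, 25, 50, 75 and 100%, for each site and reagent lot. Once it proves stable, use zero, middle and high mixtures per batch. Fit sites separately because sequence context changes the response.

5. Reuse the biological reference. Single-use aliquots on every plate reveal drift that short synthetic RNAs can miss. Include a blank and a control without reverse transcriptase.

6. Replicate selectively. Repeat 10 to 15% of samples from extraction onwards in different batches, and reserve demethylase treatment for a representative subset and surprising results.

7. Balance the batches. Spread experimental groups across plates, and buy one enzyme lot for the whole study.

8. Fix reporting rules beforehand. Report calibrated percentages with molecule counts and intervals that include calibration and replicate error, and flag values below the quantification limit. Where anchoring is impractical, report background-corrected signal as minimum occupancy, and compare each site across samples without ranking different sites.

Before switching, run 12 to 16 existing samples both ways against a preset tolerance, such as five percentage points. Price the barcoded primers first, since ten sites with 24 barcodes means 240 oligos. If this is a one-off study, keeping your validated chemistry with half-volume reactions and one pooled sequencing run may well be cheaper.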